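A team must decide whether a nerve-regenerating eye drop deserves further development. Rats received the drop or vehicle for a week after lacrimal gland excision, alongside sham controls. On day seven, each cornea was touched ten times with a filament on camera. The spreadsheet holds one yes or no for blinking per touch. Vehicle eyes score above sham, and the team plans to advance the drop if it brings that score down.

Day seven falls when epithelial nerves may be depleted, which makes a high vehicle score worth examining. Such eyes can respond weakly to pressure yet blink readily on release.

Let p be the fraction of valid touches with a blink beginning during contact, and r the fraction with a blink only just after removal. Either produces a yes, so the spreadsheet measures p + r, and the apparent drug effect is Δp + Δr.

A drop that restores pressure responses raises p and could be rejected. One that numbs the eye further lowers p and could advance. The decision therefore requires p itself.

Recover it from blinded videos by marking contact, lift-off and each closure's onset. Count filament-dislodging blinks toward p. For r, pilot a half-second window against equal unstimulated periods. Report 100p, 100r and their sum for every group. If vehicle p lies below sham, recovery means raising it toward sham.

Evidence for this pattern is sparse and its link to nerve loss is correlational, so measure epithelial nerve density before claiming regeneration. A lower r does not establish pain relief.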